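A protein chemist would naturally assume that boiling in detergent ends a reaction. Yet SpyCatcher and SpyTag, two partners that bond permanently, can apparently keep joining in stored, boiled samples, possibly because SpyCatcher refolds. A later gel then overstates their coupling.

Similarly, warming worms in detergent and protease to open them can fragment their RNA without lowering its yield, probably because nucleases work on during slow lysis. In both cases, chemistry outlasts the moment that the sample should represent.

**Exercise**

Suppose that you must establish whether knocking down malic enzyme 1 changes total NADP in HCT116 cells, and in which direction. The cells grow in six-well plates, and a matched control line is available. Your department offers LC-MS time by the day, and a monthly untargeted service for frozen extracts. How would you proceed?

**Solution**

Extraction, like boiling or lysis, may leave reactions running. NADP+ and NADPH probably degrade and interconvert during generic preparation and storage. Unlike the coupling error, this one has no predictable sign, because knockdown and control extracts may deteriorate unequally.

An untargeted panel can therefore reverse the true answer, even with good replicates. Book a day for targeted LC-MS, and extract five fresh wells per group in cold 40:40:20 acetonitrile:methanol:water containing 0.1 M formic acid. Acid stops enzymes but gradually destroys NADPH, so after three minutes on ice add 9 µL of 15% ammonium bicarbonate per 100 µL. Centrifuge cold and measure both forms that day against separate, fresh curves. Confirm similar spike recovery in both groups, then divide the summed moles by protein from parallel wells. Before reporting, check the direction against precursors and pentose phosphate intermediates.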